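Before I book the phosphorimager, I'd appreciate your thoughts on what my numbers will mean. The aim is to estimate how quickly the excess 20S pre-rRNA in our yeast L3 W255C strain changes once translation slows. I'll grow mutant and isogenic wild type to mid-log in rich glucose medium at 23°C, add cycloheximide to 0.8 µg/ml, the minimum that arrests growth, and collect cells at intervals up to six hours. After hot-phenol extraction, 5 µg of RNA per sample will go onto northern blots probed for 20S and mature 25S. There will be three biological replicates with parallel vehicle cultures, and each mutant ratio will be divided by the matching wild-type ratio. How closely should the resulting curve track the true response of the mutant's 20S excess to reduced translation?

The first question is whether cycloheximide could change 20S by some route other than slowing translation. It binds the 60S E site, and late pre-40S particles mature in association with 60S subunits, so direct interference is conceivable. To mislead, however, that effect would have to rival the translational one and differ between strains. At 0.8 µg/ml, roughly a hundredth of the dose used to freeze polysomes, slowed elongation should dominate. Reduced ribosomal protein supply and reduced pre-rRNA production will also affect 20S, but these are real consequences of slowing translation.

The second question concerns the denominators. Mature 25S is abundant and stable, and should change little over six hours compared with a precursor. Wild-type 20S, however, can fall as ribosome synthesis slows. If it halves while mutant 20S stays constant, the fold excess doubles without any accumulation. That is still a correct fold excess, and the same blots reveal its origin, provided the wild-type band remains clearly above background.

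The curve should therefore track the mutant's relative 20S excess reasonably closely, at the resolution of the sampling. Drug entry takes minutes, and prompt chilling and freezing will keep harvest delays small against a response measured over hours. Include early points, such as 15, 30 and 60 minutes, keep vehicle cultures in log phase, and plot each strain's 20S/25S beside the normalized curve. The resulting rate describes the net change in the excess, combining synthesis, processing and decay, rather than the rate of 20S cleavage alone.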